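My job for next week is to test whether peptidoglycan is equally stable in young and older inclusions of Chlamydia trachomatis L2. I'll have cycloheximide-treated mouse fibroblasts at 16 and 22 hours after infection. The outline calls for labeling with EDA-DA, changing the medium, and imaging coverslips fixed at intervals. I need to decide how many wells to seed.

I'll need more than the outline implies, because changing the medium doesn't end labeling. Block MreB, which peptidoglycan synthesis requires, and these rings lose their signal inside an hour. Lift the block and they regain it with no new probe, even amid excess unlabeled D-Ala-D-Ala. Two flat curves wouldn't show that either age has stable rings.

At each age I'll give 4 mM EDA-DA for 2 hours and wash. One well gets fixed at once, one after an hour in plain medium, and one after an hour in 75 µM A22. Two more get that A22 treatment, a wash, and 30 or 60 minutes free of drug and probe, where brightening will reveal reusable label. I'll integrate signal over each inclusion, since expansion drags down the mean.

Fading in A22 could be normal turnover unmasked or damage the drug initiates, and these wells won't distinguish them. I'll seed five wells per age per replicate and compare the ages on loss under MreB inhibition.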